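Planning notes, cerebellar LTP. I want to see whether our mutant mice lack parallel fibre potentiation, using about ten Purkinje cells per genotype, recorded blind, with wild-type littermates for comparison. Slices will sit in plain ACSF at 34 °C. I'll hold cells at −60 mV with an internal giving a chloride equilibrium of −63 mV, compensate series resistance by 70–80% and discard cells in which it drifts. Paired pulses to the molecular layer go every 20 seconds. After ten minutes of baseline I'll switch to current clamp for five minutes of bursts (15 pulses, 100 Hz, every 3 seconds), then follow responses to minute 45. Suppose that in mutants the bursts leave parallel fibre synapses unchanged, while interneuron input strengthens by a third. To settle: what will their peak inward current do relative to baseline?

With no GABA-A blocker in the bath, molecular layer stimulation will recruit interneurons, so could their strengthening show up in the peak? That depends on driving force. At −60 mV, the excitatory current, reversing near 0 mV, has about 60 mV behind it. The chloride current has only 3 mV, about a twentieth as much, and is outward.

If the two conductances were equal at the peak, inhibition would offset roughly 5% of the inward current, and strengthening it by a third would remove under 2% more. Even an inhibitory conductance three times larger would give only about a 5% fall. Feedforward inhibition also arrives slightly after excitation, reducing its contribution at the peak. A few millivolts of clamp error would leave the effect small beside LTP of tens of percent. The bursts are delivered in current clamp, but all the measurements are made at −60 mV.

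The mutants' peak inward current will stay essentially at baseline, about 100%, correctly reporting the absence of parallel fibre potentiation.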